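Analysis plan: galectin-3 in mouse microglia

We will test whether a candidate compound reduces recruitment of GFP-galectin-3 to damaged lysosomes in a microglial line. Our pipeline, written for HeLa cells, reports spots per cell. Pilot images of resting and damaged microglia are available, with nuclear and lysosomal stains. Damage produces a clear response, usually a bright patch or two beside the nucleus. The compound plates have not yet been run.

The primary readout will be chosen anew for microglia. If a cell collects its galectin-3 in one patch, partial inhibition can make that patch smaller and fainter while its count stays at one. The HeLa score could therefore detect damage and still miss an active compound.

1. We will review the pilot controls for punctum number and size, overlaying the masks to confirm that the size filter retains large patches.

2. For each cell, we will calculate total punctum area, the sum of all its punctum areas, and relative intensity, the mean punctum fluorescence divided by the mean in its remaining cytoplasm. Cells lacking puncta will have zero area and no ratio, and their frequency will be reported.

3. If the review confirms few, large puncta, area and relative intensity will be primary. If it finds many distinct puncta, counts remain acceptable. This decision will be recorded before compound results are seen.

4. For each measure, control separation will be calculated from well summaries as (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are damaged and resting wells, and MAD is 1.4826 times the median absolute deviation across wells. Support for these readouts is limited and comes from parkin imaging, so we will also check that milder damage gives intermediate values.

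5. A time course will set the endpoint, since microglia may recruit more slowly and the compound may delay recruitment.

6. Several doses will be tested with and without damage on independent plates. All three measures will be reported.

Lower area and intensity with similar counts will be taken as support for reduced recruitment at that time. Unchanged counts alone will be considered inconclusive. Before interpreting any decrease, we will check cell numbers for toxicity and examine the lysosomal stain, because altered lysosome clustering could also change area.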